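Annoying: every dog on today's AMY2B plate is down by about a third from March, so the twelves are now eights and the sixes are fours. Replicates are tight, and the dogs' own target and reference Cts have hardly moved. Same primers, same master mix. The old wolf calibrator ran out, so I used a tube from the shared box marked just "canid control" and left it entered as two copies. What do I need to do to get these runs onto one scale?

You most likely need to multiply today's values by about 1.5. The dogs' Cts haven't moved, so the shift comes from the calibrator, and a tube with about three copies entered as two would give exactly this drop.

1. Compare the calibrators' delta Cts (target minus reference) in the two runs, using the same threshold settings. The new tube's should be about 0.6 cycles lower.
2. Divide the March value by today's for each dog run on both dates. If the ratios are similar across low and high copy dogs, use their geometric mean as the correction factor, applied to unrounded values.
3. For a firmer bridge, run the new tube in triplicate alongside four to six March DNAs spanning the range, and assign it a value from those. Enter that value and reanalyse today's plate.
4. To anchor the absolute scale, measure the new tube and a couple of dogs by ddPCR, or obtain a verified two-copy sample. Wolves usually have two copies but not always, so this also checks the March scale. Without it, report values as relative to the original wolf.

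Try to find out whose tube it is, since it could be a dog or a pool with a non-integer value. Then aliquot a large stock of one characterised calibrator, and include it and two bridging dogs on every plate.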